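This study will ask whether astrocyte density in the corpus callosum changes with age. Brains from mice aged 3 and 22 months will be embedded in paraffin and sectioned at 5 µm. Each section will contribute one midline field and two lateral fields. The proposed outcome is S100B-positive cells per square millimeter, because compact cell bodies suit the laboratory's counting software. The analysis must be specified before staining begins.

We will add GFAP and analyze lateral fields separately, reporting GFAP-positive cells without assuming that they include every astrocyte. In thin paraffin sections from young adult mice, S100B can miss a third or more of lateral callosal GFAP-positive cells while labeling nearly all at the midline. Old mice might differ, which would distort the age comparison. We will therefore co-stain about three mice per age and count confirmed astrocytes lacking S100B in blinded z-stacks. S100B, with oligodendroglia excluded, will be retained only where it misses few at both ages.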